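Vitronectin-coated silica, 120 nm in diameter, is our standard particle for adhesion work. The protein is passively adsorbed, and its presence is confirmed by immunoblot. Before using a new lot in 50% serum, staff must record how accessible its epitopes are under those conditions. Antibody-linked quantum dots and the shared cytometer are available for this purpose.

Antibody signal depends on the surrounding liquid as well as the coating. Half-strength serum can suppress it by 80–95% with the epitopes still attached and free target removed. This figure rests on sparse data, so establish it for each lot.

1. Raise particle concentration until side scatter stands clear of probe-only medium. Particles this small must cross the beam in crowds to register.
2. Keep that concentration and all acquisition settings unchanged, because every event is a sum.
3. Run probe dilutions in buffer and 50% vitronectin-depleted serum, mixing for an hour at 37 °C. Skip washing to preserve serum conditions.
4. Fit blank-corrected means to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K its half-saturating value and h the slope. Record the serum-to-buffer Fmax ratio, since buffer alone flatters the lot.
5. Test for coating loss by treating with serum, washing, and labelling in buffer.
6. Test for quenching by labelling, washing, and adding serum. When both tests equal the buffer reading, the medium is restricting binding.
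7. Quantify remaining soluble vitronectin, because competition mimics this pattern.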